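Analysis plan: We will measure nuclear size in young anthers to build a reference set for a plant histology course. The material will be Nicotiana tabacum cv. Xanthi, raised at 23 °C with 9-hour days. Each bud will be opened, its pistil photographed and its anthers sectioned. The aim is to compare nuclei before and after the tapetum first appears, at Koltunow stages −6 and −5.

This cultivar, at this temperature and day length, forms its inner tapetum before the carpel tips fuse. A bud can therefore be −6 by its pistil and −5 by its anthers, and grouping by photograph would put anthers with a tapetum into the "before" class. Each bud will receive separate entries for carpel fusion, inner tapetum and outer tapetum, with both layers read from sections. Pistil stage will be reported in its own column. We will assign the comparison groups solely by whether the sections show an inner tapetum.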